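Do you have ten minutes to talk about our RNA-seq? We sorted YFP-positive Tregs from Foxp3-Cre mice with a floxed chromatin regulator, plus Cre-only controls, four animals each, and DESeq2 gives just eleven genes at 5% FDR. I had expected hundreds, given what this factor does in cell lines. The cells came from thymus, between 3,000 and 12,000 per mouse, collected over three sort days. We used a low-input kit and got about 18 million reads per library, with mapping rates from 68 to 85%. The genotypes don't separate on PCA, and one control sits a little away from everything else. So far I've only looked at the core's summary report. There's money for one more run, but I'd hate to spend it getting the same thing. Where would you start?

I'd start by checking deletion in the reads you already have. Get the BAM files and compare coverage and splice junctions at the floxed exon in IGV for every mouse, since total gene counts can look normal despite complete excision.

- If the exon is gone, my best bet is that you sampled too early. New thymic Tregs have only just switched on Cre, so the protein and its chromatin marks may persist. Compare protein in thymic and splenic Tregs by flow or blot, each against matching Cre-only cells.
- If it remains, suspect late or incomplete deletion, impure sorts or swapped samples. Cells can turn YFP-positive before both alleles are excised. Recheck genotypes and run deletion qPCR on sorted thymic and splenic Tregs to see whether deletion catches up as they mature.
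- Either way, noise could hide an effect. Colour the PCA by sort day, sex, cell number and genes detected. Add sort day to the DESeq2 design, provided it isn't confounded with genotype. Drop that control only for an independent reason, such as low complexity or Cd8a and Rag1 reads suggesting thymocyte contamination.

Also try ranked gene set enrichment with your cell line targets, which can reveal small, coordinated shifts.

I'd spend the money only after confirming protein loss, probably on splenic Tregs from five or six sex-matched mice per genotype, taken before any inflammation. Use equal cell numbers and balance genotypes across days. If thymic protein is already gone and the libraries are sound, the effect there may simply be small.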